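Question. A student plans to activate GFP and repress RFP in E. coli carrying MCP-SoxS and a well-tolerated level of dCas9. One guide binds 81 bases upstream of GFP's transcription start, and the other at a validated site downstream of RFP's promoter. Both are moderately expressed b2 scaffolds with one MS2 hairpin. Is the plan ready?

Model answer. Toxicity is the obvious concern, but this dCas9 level is tolerated.

Two components do depend on one protein, and when supply is short, the better binder deprives the other. In reconstituted yeast DNA repair, a mismatch sensor suppresses a polymerase, possibly by occupying its clamp. Similarly, a plain sgRNA can suppress activation, probably by taking dCas9 from an MS2 guide. Reports are mixed, so circuits with unlike guides need checking.

That imbalance requires different scaffolds, however, and these are identical and moderately expressed. Nor will the hairpin prevent RFP repression, because a guide bound downstream represses even while recruiting SoxS. The student should keep both guides as designed and run the experiment.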